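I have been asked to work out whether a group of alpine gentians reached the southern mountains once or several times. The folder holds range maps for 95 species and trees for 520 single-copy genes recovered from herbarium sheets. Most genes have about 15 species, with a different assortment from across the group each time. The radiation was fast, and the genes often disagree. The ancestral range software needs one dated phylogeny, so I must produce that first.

The number of colonizations depends on whether the southern species group together, so the topology deserves most of my effort. Fifteen of 95 means about 84% missing per gene. At 20–60% random absence I would trust hybrid weighted ASTRAL over ASTRAL-III, but near 80% that advantage can turn into a deficit.

I will first verify the counts and their spread. Loci restricted to clades would steer me to support-weighted ASTRID. Assuming the gaps really are scattered, I will feed the untouched gene trees to Asteroid, unweighted ASTER and ASTRAL-III. Asteroid tends to be the most accurate of these. Should trimming push us beyond 90% missing, ASTRAL-III may become unreliable, and I will add Asteroid's splits to its search.

Then I will date all three trees and estimate ranges on each. If the southern species change position, I will call the colonization count unresolved. The evidence for the 80% boundary is narrow, but I can test it by simulating genes with our gaps and seeing which method best recovers the known tree.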